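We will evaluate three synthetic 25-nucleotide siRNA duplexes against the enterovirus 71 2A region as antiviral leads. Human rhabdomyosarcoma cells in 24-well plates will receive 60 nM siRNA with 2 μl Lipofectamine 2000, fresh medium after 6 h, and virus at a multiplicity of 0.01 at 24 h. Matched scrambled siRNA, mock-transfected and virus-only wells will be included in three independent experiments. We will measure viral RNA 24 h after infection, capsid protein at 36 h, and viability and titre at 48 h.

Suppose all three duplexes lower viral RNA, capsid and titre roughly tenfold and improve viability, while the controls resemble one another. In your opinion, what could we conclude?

At 25 nucleotides, these duplexes are a little longer than conventional siRNAs, and double-stranded RNA delivered in lipid can induce interferon. A day of such priming could suppress a low-multiplicity enterovirus infection without any RNA interference.

For that to explain the result, however, the three antiviral duplexes would have to trigger a response that the matched scrambled duplex does not. A response to length, chemistry, dose or delivery would be shared by the scrambled wells, yet these resemble the mock-transfected and virus-only wells. Some sequence motifs do stimulate TLR7 and TLR8, but that is mainly a feature of immune cells and is unlikely to matter in rhabdomyosarcoma cells. It would also have to occur in all three targeting sequences while sparing the control. Interferon is therefore an unlikely explanation here.

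The readouts support one another well. Less viral RNA at 24 hours is followed by less capsid protein and fewer infectious particles, and the improved viability shows that virus is not falling simply because transfection killed its host cells.

You could conclude that all three duplexes inhibit enterovirus 71 replication in these cells in a sequence-specific way, consistent with RNA interference against the 2A region. Given before infection at 60 nM, they reduce virus production by roughly 90% and protect the cells, which makes them reasonable leads to take into dose-response and post-infection treatment experiments.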